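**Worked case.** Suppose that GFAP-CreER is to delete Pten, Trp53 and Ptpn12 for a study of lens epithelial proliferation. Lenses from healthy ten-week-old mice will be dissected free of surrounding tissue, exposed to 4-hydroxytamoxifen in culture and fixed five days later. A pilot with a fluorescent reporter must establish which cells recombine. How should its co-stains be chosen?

A single promoter selects the altered cells, which raises the possibility that it also acts in lineages missing from its usual description. In skin, GFAP-CreER can reach rare endothelial cells, enough to cause angiosarcoma with this triple deletion although Pten/Trp53 loss does not. Whole-animal mapping therefore needs a search of CD31-stained vessels.

That error requires another lineage to be present. The adult lens has neither vessels nor nerves, and consists of epithelial cells and the fibres derived from them. Induction occurs only after its isolation.

Choose the stains from the expected cell types. Use E-cadherin with a nuclear counterstain, include vehicle-treated lenses, and report the labelled fraction of epithelial cells. CD31 is unnecessary.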